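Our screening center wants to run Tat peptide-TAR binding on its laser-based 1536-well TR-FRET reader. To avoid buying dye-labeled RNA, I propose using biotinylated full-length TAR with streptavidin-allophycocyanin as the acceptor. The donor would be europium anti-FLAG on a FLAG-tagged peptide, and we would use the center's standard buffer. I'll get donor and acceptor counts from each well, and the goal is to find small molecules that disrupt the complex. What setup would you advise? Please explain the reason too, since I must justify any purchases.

Budget for the dye-labeled RNA. Keep your peptide and antibody, and pair them with a 31-nucleotide 5′-Cy5 TAR hairpin bearing two stabilizing substitutions.

Your justification is that biotinylated TAR with streptavidin gives signal without the binding bulge. That holds whether streptavidin carries donor or acceptor, and even with FLAG-tagged peptide. Full-length TAR also remains bright without its bulge. The short Cy5 design is weaker, at around five to ten times background, but known inhibitors suppress it.

Why the other designs behave this way is unsettled. Streptavidin might cluster the biotinylated molecule or change its shape. Extra RNA might bind nonspecifically or bring the dyes nearer each other. Base your request on the behavior, since those explanations are only possibilities. The behavior itself is known in one buffer, so verify it in the center's buffer as follows.

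1. Measure the 665/615 nm ratio, with peptide-free wells as background.
2. Exchange each partner for a binding-site mutant carrying the same label. Look for a large drop, allowing for some remaining signal from bulgeless RNA.
3. Add excess unlabeled wild-type peptide or RNA, which should compete. Add unlabeled mutants to other wells, where they should not.
4. Only after those results are satisfactory, titrate peptide against RNA, and then vary antibody alone. In LANCE buffer, signal is nearly saturated at 50 nM of each partner and declines above 2.5 nM antibody.
5. Allow compounds 30 minutes, then add antibody for another 30.
6. Calculate Z′ from untreated and competitor-treated wells in your 1536-well plates. Omitting peptide tells you nothing about displacement.
7. Follow up hits with gel shifts and cell assays, including viability and Tat-independent controls.

Book the screen if the hairpin design passes steps 2 and 3 on your reader. Otherwise, revise the detection system or RNA and test again first.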